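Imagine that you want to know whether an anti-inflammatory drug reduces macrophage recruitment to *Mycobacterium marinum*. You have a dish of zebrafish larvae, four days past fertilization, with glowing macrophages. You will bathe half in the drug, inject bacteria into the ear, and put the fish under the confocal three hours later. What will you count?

Look around the ear before you decide. At this age macrophages gather outside the vesicle, and counting only its contents leaves them out. So image the neighbourhood in untreated wild types, infected and mock-injected. If many recruits are outside, try adding a band covering that excess to your interior count. It's an unvalidated measure, so fix the width first, test other widths, and give each treatment its own mocks. If you want to keep the simple outline, inject at three days and count four hours later.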